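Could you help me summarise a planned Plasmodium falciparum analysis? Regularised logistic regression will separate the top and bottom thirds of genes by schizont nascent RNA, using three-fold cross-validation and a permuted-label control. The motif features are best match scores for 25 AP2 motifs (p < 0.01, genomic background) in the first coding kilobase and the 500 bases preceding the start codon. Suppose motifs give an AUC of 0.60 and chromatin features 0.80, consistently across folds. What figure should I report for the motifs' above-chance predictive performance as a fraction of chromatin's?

I'll trace the signal from gene to final number. Nascent RNA sets the labels, and discarding the middle third leaves an easier task than predicting every gene. Both models face the same labels, so the comparison is fair, though specific to that task.

Next, sequence is reduced to two windows. Could I be leaving binding sites behind? P. falciparum often has 5′ untranslated regions several hundred bases long, so some promoter sites will lie beyond 500 bases. Taking only the best match then discards site number and spacing. To lift the fraction to one half, the lost information would have to raise the motif AUC to 0.65, and parity would need 0.80. A small gain seems plausible, but parity does not: short motifs already match often by chance at p < 0.01, and wider windows add chance matches along with real sites. More importantly, a wider window would be a different predictor. It wouldn't make the score for these features wrong.

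Finally, the held-out predictions become AUCs, each containing 0.50 that guessing would earn. Dividing 0.60 by 0.80 would carry that baseline into the answer and give a misleading 75%. Provided the permuted labels score near 0.50, I subtract it from both, leaving 0.10 divided by 0.30.

I would report about one third (33%): "Best-match scores for 25 AP2 motifs in the specified windows achieved one third of chromatin's above-chance AUC (0.60 versus 0.80) in separating highly from weakly transcribed schizont genes." That describes predictive performance, without assigning AP2 factors a share of transcriptional control.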